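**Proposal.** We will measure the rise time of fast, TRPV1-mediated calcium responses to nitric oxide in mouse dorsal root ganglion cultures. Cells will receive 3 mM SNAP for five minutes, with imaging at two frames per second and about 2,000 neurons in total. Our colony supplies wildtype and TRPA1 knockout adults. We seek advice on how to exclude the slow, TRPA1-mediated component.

**Review.** Scarcity of fast responders is the natural concern, but 2,000 neurons should supply over a hundred.

The customary choice is a knockout, which means trusting one component after its partner has gone. That misleads when the survivor depends on the partner. With these channels, deleting TRPV1 can nearly eliminate TRPA1's SNAP response, possibly through lost maintenance, although acute blockade largely spares it and mustard oil still works. Findings vary between laboratories, so a project using TRPV1 knockouts should check them against blockade.

Your mice, however, lack TRPA1, and the dependence runs only one way. Fast TRPV1 responses to this dose of SNAP largely survive TRPA1 deletion, so I see no need for antagonist or sensitisation arms, though you should confirm that rise times match those of fast responders in wildtype cells. Use the TRPA1 knockouts, set the threshold at the first dip after the background peak in the fold-change histogram, and analyse responses beginning within about a minute.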